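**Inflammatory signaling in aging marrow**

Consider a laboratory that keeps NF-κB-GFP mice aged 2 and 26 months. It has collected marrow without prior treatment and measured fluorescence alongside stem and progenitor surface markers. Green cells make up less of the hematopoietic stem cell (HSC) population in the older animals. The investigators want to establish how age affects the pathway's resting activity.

Judge resting activity from endogenous readouts, and interpret GFP only after testing its inducibility and the fate of positive cells. Reporter frequency can decrease while signaling increases. Low, sustained activity may produce too little GFP to score, while intense activity may push old HSCs to differentiate. When positives are rare, their fraction roughly equals the detectable activation rate divided by the sum of the GFP loss rate and their excess exit rate. Faster exit alone lowers it.

First, and most importantly, assay fresh material. Measure phospho-p65 (Ser536) in pooled lineage-negative, Sca-1+, c-Kit+ (LSK) cells. In HSCs, measure Il6 mRNA and surface IL-6R and TLR4. These establish the direction of change.

Second, score GFP separately in each animal's HSCs (CD150+ CD34− LSK) and multipotent progenitors (CD34+ LSK). A shortage among HSCs relative to progenitors, seen only in old mice, is compatible with selective exit.

Third, divide LSK cells into paired cultures. Leave one untreated and give the other LPS and Pam3CSK4, starting at 200 ng/ml and 1 µg/ml respectively. Read GFP after eight hours. Expect a responsive reporter to light up more than about half the cells. Weak induction points to silencing or defective signaling.

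Fourth, sort GFP+ and GFP− HSCs at each age and plate 500 of each in methylcellulose. After twelve days, replate 5,000 cells, then count secondary colonies:

Deficit = 1 − (colonies from GFP+ cells / colonies from GFP− cells).

Rising endogenous readouts indicate increased signaling despite the lower GFP frequency. Preserved induction and a greater deficit in old animals then support loss of activated HSCs. Infer reduced signaling only when endogenous readouts also decrease.

The evidence is limited to one reporter line, and neither explanation has been shown directly. Exit requires fate tracing to confirm. More sensitive reporters, or cells that retain their identity when activated, may show no reversal.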